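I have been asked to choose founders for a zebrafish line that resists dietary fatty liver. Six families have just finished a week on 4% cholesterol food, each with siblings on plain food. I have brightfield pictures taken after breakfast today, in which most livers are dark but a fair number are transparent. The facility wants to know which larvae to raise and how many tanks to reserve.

I can't choose founders from these pictures, because roughly a third of susceptible larvae may look clear just after feeding. Waiting one day helps little, whereas two days without food should reveal nearly all of them. I'll move everyone to clean, food-free water for 48 hours, then photograph them again at fixed settings. The plain-food siblings must stay clear, or starvation could be responsible. Evidence for this timing is slim, so I'll follow some individuals at 0, 24 and 48 hours. Only cholesterol-fed larvae that remain clear will count as candidates.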